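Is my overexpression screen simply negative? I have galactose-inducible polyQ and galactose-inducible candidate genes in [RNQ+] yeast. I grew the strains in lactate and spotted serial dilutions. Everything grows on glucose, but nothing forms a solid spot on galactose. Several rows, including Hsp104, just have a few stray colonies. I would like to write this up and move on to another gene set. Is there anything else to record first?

Writing this up as negative could label real suppressors inactive, as your Hsp104 row warns. Strongly expressed polyQ aggregates within hours, before a protein induced alongside it has much chance to help.

Record the number of those stray colonies. If they recur across independent transformants of a candidate and not with empty vector, they are evidence for suppression.

Then repeat with fresh transformants from a single [RNQ+] stock. Split each lactate culture, giving one portion a night in selective medium with 2% galactose. Match densities and spot tenfold series from both portions on galactose and glucose. Judge mainly the preinduced portion, where suppressors should fill the spot evenly while empty vector remains inhibited. Unequal glucose spots are acceptable there, since some cells die overnight.

The likely explanation is gradual depletion of Rnq1 seeds followed by outgrowth of protected cells. Support for that is limited, so try your two controls first and tune the induction time until they separate. Finally, retransform any hits and check polyQ expression, as the preculture can also favor unrelated escapers.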